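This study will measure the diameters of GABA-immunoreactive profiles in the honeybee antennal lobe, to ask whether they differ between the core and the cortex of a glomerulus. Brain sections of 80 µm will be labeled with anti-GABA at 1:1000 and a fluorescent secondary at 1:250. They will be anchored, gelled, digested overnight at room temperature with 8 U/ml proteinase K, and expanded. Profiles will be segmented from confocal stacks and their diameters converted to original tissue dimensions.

Most people would first stain once and raise the laser power as needed. Expanded specimens are generally dimmer, however, and stronger illumination speeds bleaching without adding label. Losing thin, faint profiles would bias our diameters upward. Repeating the antibodies after digestion improves signal, but the evidence is informal and does not settle whether anti-GABA benefits.

We will retain the initial staining, as a later round alone is not known to be adequate. After digestion and before expansion, we will repeat the primary at 1:1000 for four to five days and the secondary at 1:250 for two days, both at 4 °C, washing after each. We will budget six to seven extra days and another batch of antibodies.

One brain will be processed ahead of the series. Its sections will provide a gel stained once, a gel restained with secondary only, a gel restained with both antibodies, and a control exposed to both secondary rounds without ever receiving primary.

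All four will be imaged with the same settings at the same original tissue depth. We will stay near the cut surface, because the GABA antibody reaches only about 10–20 µm into the original section. Each gel's linear expansion factor will be measured separately. To allow approximately for dilution, background-subtracted mean intensities will be multiplied by its cube. Diameters will be divided by the factor itself.

Why would antibodies still help after a night in protease? The mechanism is not known. One guess is that digestion makes surviving epitopes easier to reach, and another is that fresh secondary binds anchored fragments of the original primary. Repeating both antibodies serves in either case.

We will count restaining as successful if the expected profiles become brighter while the control stays dark. The series will receive both antibodies again if that gives the best specific signal, or only secondary if that is equally good. Without a specific gain, we will use the single staining.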